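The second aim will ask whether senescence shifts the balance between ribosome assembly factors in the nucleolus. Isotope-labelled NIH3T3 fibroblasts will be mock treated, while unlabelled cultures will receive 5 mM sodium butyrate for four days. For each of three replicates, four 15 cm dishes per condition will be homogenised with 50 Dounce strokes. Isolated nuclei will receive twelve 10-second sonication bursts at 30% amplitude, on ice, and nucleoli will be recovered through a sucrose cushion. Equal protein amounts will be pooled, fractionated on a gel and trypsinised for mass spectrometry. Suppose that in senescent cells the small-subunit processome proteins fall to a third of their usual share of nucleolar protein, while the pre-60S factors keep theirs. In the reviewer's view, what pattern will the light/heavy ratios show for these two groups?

I start with the direction of the ratio. The senescent cells are light and the controls heavy, and because equal amounts of protein are pooled, each light/heavy ratio reports a protein's share of the senescent preparation divided by its share of the control preparation.

Could the isolation distort those shares? Sonication can fragment nucleoli, and some nucleoplasm and cytoplasm will come through. However, nucleoli are dense and withstand sonication much better than the surrounding nucleus, and short bursts on ice followed by a sucrose cushion are the standard way to recover them. Losses common to both arms cancel. If the senescent preparation were dirtier, say 20% contaminant against 10%, both groups would fall by roughly 11%, leaving the gap between them intact. To erase that gap, the procedure would have to favour processome proteins over pre-60S factors threefold in one condition only, and I see no reason to expect that.

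I also wonder whether losing processome proteins would inflate everything else in an equal-protein mix. The premise is already stated in shares, though, so that effect is accounted for.

As the reviewer, I would expect the small-subunit processome proteins to cluster at a light/heavy ratio near 0.33, or about −1.6 in log2, and the pre-60S factors to cluster near 1, or zero in log2. That roughly threefold separation would show the shift in balance that the aim is looking for.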